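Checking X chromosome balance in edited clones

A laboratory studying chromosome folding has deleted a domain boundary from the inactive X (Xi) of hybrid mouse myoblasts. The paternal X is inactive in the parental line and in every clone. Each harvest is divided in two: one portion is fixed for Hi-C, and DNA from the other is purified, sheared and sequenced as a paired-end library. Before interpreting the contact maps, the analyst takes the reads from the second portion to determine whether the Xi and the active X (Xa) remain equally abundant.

The right way to count depends on how the library was made. In Hi-C, pairs joining two sites on one chromosome can inflate the apparent amount of Xi. The inflation may be stronger in structurally edited clones than in their parent, so a parental correction is unreliable, and only interchromosomal pairs should be counted.

The reads in this case come from purified, sheared DNA. No proximity ligation took place, and each pair simply marks the two ends of a genomic fragment. Ordinary allelic coverage is therefore the correct measure. Selecting interchromosomal pairs would discard nearly all the useful data and leave mainly chimeras and mapping errors.

The standard procedure is applied to each library.

1. Remove duplicates and retain properly paired reads with mapping quality of at least 30.
2. Assign each fragment to a parent using the strain variants it covers. Count it once, and discard it if its variants conflict. Mask the deleted interval in every sample.
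3. Tabulate paternal and maternal fragments for each chromosome.
4. Examine the paternal/maternal ratio of every autosome. Omit clear outliers from the baseline, because cultured lines often carry unrelated gains or losses.
5. Calculate the baseline B as total paternal fragments divided by total maternal fragments on the retained autosomes. Then Xi/Xa = (paternal X fragments/maternal X fragments)/B. This corrects a general mapping preference for one strain.
6. Divide each autosomal ratio by B, and judge the X against the resulting spread.

A result close to 1 indicates equal abundance. Values near 2, 0.5 and 0 indicate an additional Xi, an additional Xa and loss of the Xi, respectively. An intermediate value well outside the autosomal spread should be followed up as a possible mixed population. Comparison with the parental line shows whether an imbalance was present before editing.

A ratio cannot separate cells with one of each X from cells with two of each, so absolute numbers require karyotyping or X-paint FISH. Xist RNA FISH confirms that inactivation has been maintained.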